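An extra hydroxyl group marks the forms of the stored lipid Gb3 that barely respond to enzyme treatment in Fabry mouse kidney. Nobody knows why. The other forms fall, but adding everything together makes a better treatment look much like a worse one.

Pooling can also cancel a response. Some antibodies bind a protein carrying either one phosphate or two. If a drug turns the double form into the single, the loss and gain can leave a blot unchanged. In both assays, the total misrepresents its components.

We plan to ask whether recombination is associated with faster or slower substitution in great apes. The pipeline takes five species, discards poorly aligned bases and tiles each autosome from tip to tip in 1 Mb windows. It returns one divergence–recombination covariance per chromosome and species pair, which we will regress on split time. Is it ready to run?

Each output merges regions that need not share a relationship. Indifferent regions weaken a signal, as the resistant lipid does, and opposing regions subtract from it, as the single phosphate form does. Here the opposition comes from chromosome ends, which recombine heavily and diverge slightly faster. They can produce a positive, rising covariance even when the interior's is negative and falling. We would then miss slower substitution in highly recombining interior windows, a pattern consistent with purifying selection.

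Reports of this reversal are mixed, so the pipeline needs a test for it. Chromosome regions also lack the sharp boundaries of chemical forms, so the cutoff needs testing too.

1. Plot divergence by position for successively deeper splits, and confirm that any upturn lies at the ends.
2. Compute covariances for the whole chromosome and its middle half.
3. Shift the cutoff around the start of the upturn, checking that the sign is stable.
4. Plot both sets against split time, and report them separately.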